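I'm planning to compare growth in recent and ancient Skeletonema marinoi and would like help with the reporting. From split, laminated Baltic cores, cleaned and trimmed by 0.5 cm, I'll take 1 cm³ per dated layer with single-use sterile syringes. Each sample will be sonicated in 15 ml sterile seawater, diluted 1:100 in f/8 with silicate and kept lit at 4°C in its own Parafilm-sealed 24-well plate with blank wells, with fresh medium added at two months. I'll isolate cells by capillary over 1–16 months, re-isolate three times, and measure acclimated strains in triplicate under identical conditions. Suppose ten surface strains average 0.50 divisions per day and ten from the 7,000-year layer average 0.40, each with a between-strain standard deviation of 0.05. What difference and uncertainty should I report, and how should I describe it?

Let's put the arithmetic up first, with strains as our units. The difference is 0.10 divisions per day, and its standard error is 0.05 × √(2/10), or 0.022. With 18 degrees of freedom, the 95% margin is 0.047.

Could our ancient strains be modern stowaways? Surface sediment may hold orders of magnitude more viable cells, so a small smear could matter. But lamination argues against mixing, trimming removes the smeared face, and single-use syringes and separate sealed plates close the main transfer routes. At even a rough 0.2 divisions per day, one stray cell becomes thousands in two months, so recurrent handling contamination should show in the blanks. Moreover, one shared contaminant population should give similar means, whereas ours sit two standard deviations apart. Partial mixing would tend to shrink that gap.

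Could we be counting sister cells as independent strains? Sonication and dilution disperse the resting cells before growth, so separate wells should mostly have separate founders. We would need to drop to about three independent strains per group before the interval included zero. That is unlikely if we isolate from different wells, and genotyping could confirm it.

With clean blanks, we report that strains revived from the 7,000-year layer grew 0.10 divisions per day more slowly than surface strains (95% confidence interval 0.05–0.15; means 0.40 and 0.50, SD 0.05, ten strains each), or about 20% slower. We describe this as a difference between revived, acclimated strains under the tested conditions, which does not by itself establish adaptation or growth rates in the ancient Baltic.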